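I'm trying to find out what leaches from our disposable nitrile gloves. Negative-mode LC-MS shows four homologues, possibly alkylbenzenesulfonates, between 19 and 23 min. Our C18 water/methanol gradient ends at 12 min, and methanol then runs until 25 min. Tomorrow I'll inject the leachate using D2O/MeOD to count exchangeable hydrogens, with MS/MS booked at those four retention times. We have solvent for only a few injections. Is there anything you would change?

Yes, open all four MS/MS and matching windows at 10 min and keep them open until about 24 min. With deuterated eluents, surfactants combining a polar head and long apolar tail can leave the methanol hold up to roughly ten minutes sooner, so your schedule could miss every one. Check 12–15 min first for a cluster of sharpened peaks, keeping the later coverage in case they stay put. This behaviour is documented on only one column type, so spike in a long-chain surfactant standard and compare its time in both eluents.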